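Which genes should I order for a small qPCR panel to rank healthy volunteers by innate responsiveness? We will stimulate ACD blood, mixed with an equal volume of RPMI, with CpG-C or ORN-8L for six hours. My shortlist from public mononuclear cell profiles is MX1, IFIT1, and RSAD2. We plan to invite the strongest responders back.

That panel could leave you ranking noise. In your format, expect these oligonucleotides to induce mainly IL-1/NF-κB genes, with weak or absent interferon. The small molecules R837 and R848 do induce interferon there, so chemistry and sample matrix matter alongside the receptor.

Order IL1B, IL1A, IL6, TNF, CCL3, and NFKBIA. Score your interferon genes separately, comparing both sets with each volunteer's unstimulated well. Reports from different labs are mixed, so before ranking anyone, titrate both oligonucleotides in matched blood and mononuclear cells, with R848 as a positive control.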